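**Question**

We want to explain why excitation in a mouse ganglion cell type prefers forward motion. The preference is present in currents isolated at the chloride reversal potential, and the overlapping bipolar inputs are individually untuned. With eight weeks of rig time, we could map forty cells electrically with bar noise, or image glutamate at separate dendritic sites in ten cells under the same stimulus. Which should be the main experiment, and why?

**Model answer**

Direct inhibition is the usual worry, but the preference to be explained is present in isolated excitation.

More important is that the electrical map gives one reading for many sources. Whatever distinguishes one source gets diluted by the others. For example, labelled acetate fed to trypanosome parasites enters their fatty acids without detectably enriching the total, probably because a large unlabelled pool swamps it.

Here, each bar activates an input together with its neighbours, whose responses obscure its width and surround. Timing gradients remain visible, so the electrical survey would favour a kinetic explanation or find nothing. Forty cells would repeat that blind spot forty times.

Choose the imaging. In simulations, differences in receptive field size, orientation or surround give inputs with identical kinetics nearly as much power to generate selectivity, without a distinctive postsynaptic signature. How often real retinas use them is unknown.

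Keep regions small, since merged terminals look falsely wide. Present 20 µm bars perpendicular to the preferred axis, adding other orientations to separate size from elongation. Average each input's responses in 20 ms bins, and relate its timing, width and surround to position. Finally, sum the fitted inputs to predict held-out motion responses, and equalise one property at a time to see how much selectivity is lost.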